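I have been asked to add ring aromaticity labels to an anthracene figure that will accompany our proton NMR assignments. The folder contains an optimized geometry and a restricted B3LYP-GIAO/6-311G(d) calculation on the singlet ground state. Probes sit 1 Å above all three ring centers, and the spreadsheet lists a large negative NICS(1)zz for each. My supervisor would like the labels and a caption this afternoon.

Is there any reason to distrust B3LYP here? The problem I remember concerns the lowest triplets of small acenes. There, unrestricted B3LYP gives NICS(1)zz about 10–30 ppm above full π-space CASSCF and can make a nonaromatic ring seem antiaromatic. That would call for CASSCF-GIAO, or at least a comparison with UHF.

This job, though, describes the closed-shell ground state, which is also the state our NMR spectrum measures. The triplet bias does not apply, and ordinary B3LYP-GIAO is adequate for these qualitative labels. I can use the calculation I already have.

I will make the routine checks that z is perpendicular to the molecular plane and that the spreadsheet reports −σzz, with the sign reversed from the printed shielding. The two outer rings should match by symmetry. Ground-state benzene, at around −27 ppm, gives me a sense of scale, and clearly negative values mean aromatic rings.

I will then label all three rings aromatic, give the electronic state, functional, basis and probe height in the caption, and send the figure.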